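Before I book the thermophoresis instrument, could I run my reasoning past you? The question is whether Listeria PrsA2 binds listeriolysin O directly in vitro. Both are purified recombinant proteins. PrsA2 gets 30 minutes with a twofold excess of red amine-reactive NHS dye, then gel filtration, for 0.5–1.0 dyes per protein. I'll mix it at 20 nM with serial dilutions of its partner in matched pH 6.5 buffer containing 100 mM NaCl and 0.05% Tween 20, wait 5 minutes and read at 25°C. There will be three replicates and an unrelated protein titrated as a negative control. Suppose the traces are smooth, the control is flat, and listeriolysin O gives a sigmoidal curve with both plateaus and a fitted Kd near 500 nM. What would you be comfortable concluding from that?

Thermophoresis follows how a fluorescent molecule responds to a small temperature gradient, and that response changes when a partner alters its size, charge or hydration. Only PrsA2 is labelled, so you're watching its shift from free to bound. At 20 nM, it sits well below the fitted Kd, so depletion of listeriolysin O is negligible and the midpoint really reflects affinity.

Is five minutes long enough? With an ordinary association rate of roughly 10^5 per molar per second, that Kd implies equilibration within a minute or two, so it should be. Smooth traces argue against aggregation, the flat control argues against a general effect of added protein, and both plateaus give the fit proper limits.

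I'd be comfortable concluding that PrsA2 binds listeriolysin O directly in vitro, with an apparent Kd of about 500 nM at pH 6.5 and 25°C in that buffer. With two purified proteins, no other bacterial factor is needed to explain it. Report the spread across your three replicates, and go ahead and book the instrument.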